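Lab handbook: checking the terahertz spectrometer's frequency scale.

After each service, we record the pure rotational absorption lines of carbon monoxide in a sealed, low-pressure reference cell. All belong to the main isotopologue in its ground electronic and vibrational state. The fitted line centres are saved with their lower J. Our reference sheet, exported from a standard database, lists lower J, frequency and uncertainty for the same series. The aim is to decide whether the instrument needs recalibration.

1. Join the two tables directly on lower J. In vibration-rotation lists, a wrong P/Q/R letter can send a good line to the wrong upper level, and labels need checking against the parent list first. Here every line is a pure rotational absorption from J to J + 1. No branch letter decides the upper state, so that check is unnecessary.

2. Convert both sets of frequencies to the same units and subtract reference from measured values. Keep every pair, however large its difference, because a frequency cutoff could conceal the fault you are testing for.

3. List unmatched lines separately, since a line outside the scan range says nothing about calibration.

4. Plot the differences against frequency. A constant displacement suggests an offset, while a slope suggests a scale error.

5. Combine the fitting and reference uncertainties in quadrature, so that noise is not mistaken for drift. Recalibrate if a significant offset or slope exceeds the instrument's specification. Otherwise, log the check and return the spectrometer to use.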